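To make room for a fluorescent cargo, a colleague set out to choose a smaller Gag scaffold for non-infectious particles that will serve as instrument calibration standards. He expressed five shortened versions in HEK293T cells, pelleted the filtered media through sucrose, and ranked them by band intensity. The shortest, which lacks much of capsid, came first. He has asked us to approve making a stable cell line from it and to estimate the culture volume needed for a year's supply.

Approval should wait until electron microscopy shows that the winning scaffold makes particles. Both the ranking and the volume estimate assume that pelleted protein represents shells. Yet Gag unable to assemble can give an intense band, probably by escaping on vesicles or membrane fragments. He could scale up a line that produces no usable standards.

He should retest the leading candidates beside full-length Gag and empty vector in the intended production cells. From independent transfections, he should fix cells near 48 hours and survey thin sections inside, at and beyond the plasma membrane. Full-length Gag provides the reference of dense spheres about 100 nm across. Candidates with spherical buds and free particles can advance. Any showing only extended dense patches should have their pellets imaged, and should be dropped if shells are absent there too.

Pelleting then becomes useful for ranking the survivors. He can calculate relative release as 100 × (candidate pellet/lysate) / (full-length pellet/lysate) and plan volumes from a verified scaffold's yield. The evidence for this artifact is narrow, so his favorite may still pass.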